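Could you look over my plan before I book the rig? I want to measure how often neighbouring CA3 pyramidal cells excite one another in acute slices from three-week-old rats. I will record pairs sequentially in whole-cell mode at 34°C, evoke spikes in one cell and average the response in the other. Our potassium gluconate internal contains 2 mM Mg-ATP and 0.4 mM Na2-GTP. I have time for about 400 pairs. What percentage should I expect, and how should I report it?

Change the internal first: leave out both the Mg-ATP and the Na2-GTP. You need no replacement ions. In acute rat CA3 slices, paired recording with your present recipe misses most connections between pyramidal cells. You would detect them in under 1% of pairs, against about 4% without the nucleotides. Across 400 pairs, that means a few connections at most instead of roughly sixteen.

Nothing on the rig would warn you. A quiet, stable recording cannot reveal a connection that is already silent, and disynaptic inhibition is about equally common with either solution. You could easily end up blaming sparse wiring or cut axons, although most pyramidal cells in these slices retain long axons.

Keep your temperature and sequential design. Follow response amplitudes through each recording, because nucleotide-free solution can cause a gradual rundown. Divide the connections detected by the pairs tested, and state the solution beside the result.

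Recovery appears to be only partial, so plan on about 4% and publish your figure as a lower bound.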